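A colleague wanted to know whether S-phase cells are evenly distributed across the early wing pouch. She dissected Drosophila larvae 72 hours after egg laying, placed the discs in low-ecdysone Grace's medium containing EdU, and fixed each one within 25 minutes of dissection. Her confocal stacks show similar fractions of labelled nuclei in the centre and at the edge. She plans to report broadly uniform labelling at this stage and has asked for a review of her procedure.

EdU images arise when cells copying their DNA incorporate the label during the pulse, so they record what the tissue was doing while it sat in the medium. The question for a reviewer is whether that still reflects life in the larva.

It may not when discs this young spend many hours in low-ecdysone medium. Growth can fade in intact-looking tissue, possibly because extracellular adenosine inhibits proliferation. For such cultures, it is sensible to test adenosine deaminase at about 8.3 ng/ml before invoking insulin or an intrinsic limit.

Her discs, however, were fixed within 25 minutes. Nearly all the labelled cells would already have been in S phase in the animal, and a slowdown that develops over hours has had no time to shape the pattern. Her medium is suitable as it stands.

She should go ahead with the usual analysis, dividing labelled nuclei by total nuclei through the depth of each region. She can then report the paired centre-to-edge difference with a confidence interval, treating each larva as one replicate.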